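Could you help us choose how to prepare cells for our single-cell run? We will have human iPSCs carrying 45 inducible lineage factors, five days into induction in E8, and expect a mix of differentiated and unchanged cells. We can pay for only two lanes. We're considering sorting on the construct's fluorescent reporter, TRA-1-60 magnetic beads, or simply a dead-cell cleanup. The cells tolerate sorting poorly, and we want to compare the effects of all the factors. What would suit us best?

Use the dead-cell cleanup alone. Reporter sorting would stress the cells and lose any that silence the construct, while TRA-1-60 depletion discards the unchanged cells you need to compare how often each factor works.

1. Dissociate gently with Accutase and 10 µM Y-27632, checking that the differentiated cells lift too.
2. Remove dead cells, strain, and aim for over 85% viability. Skip the cleanup if you're already above 90%.
3. Spike in about 5% separately tagged uninduced cells as a baseline.
4. Target 10,000 cells per lane, giving roughly 200 to 300 per factor after losses if the pool is even.

Check a spare well by flow first. If only about a tenth have differentiated, use TRA-1-60 depletion for one lane and keep the other unenriched to measure frequencies. Cells with potent factors get outgrown in mouse ES pools, and might in yours, so compare factor abundance in genomic DNA on days 0 and 5 beforehand, and harvest earlier if some collapse.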